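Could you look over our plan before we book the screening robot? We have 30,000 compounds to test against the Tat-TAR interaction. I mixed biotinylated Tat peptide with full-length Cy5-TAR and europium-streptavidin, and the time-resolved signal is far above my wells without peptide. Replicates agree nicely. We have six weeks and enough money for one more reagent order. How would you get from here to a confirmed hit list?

Spend that order on finding out whether your signal can be displaced. Streptavidin detection of Tat-TAR can stay bright despite a huge competitor excess, so your screen could miss real inhibitors. Moving biotin to the RNA is unlikely to help, and full-length TAR adds signal that does not depend on the binding bulge.

1. Order N-terminally FLAG-tagged peptide covering the binding motif and a few native flanking residues, a 31-nucleotide 5′-Cy5 hairpin, and europium anti-FLAG.
2. Include bulge-deleted RNA with and without dye, arginine-substituted peptide with and without tag, and both unlabeled wild-type partners.
3. Test specificity in the old and new formats, using R = emission at 665 nm / emission at 615 nm. Each labeled mutant should move R toward the no-peptide value, though the RNA mutant may not get all the way. Unlabeled wild-type partners should compete, while unlabeled mutants should not. Change the tag or RNA length if a format fails, however bright it is. Expect FLAG to give only five to ten times background, with roughly two-thirds lost at a tenfold competitor excess. The evidence comes from a single buffer, so let this step decide in yours.
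4. Cross-titrate peptide and RNA around 50 nM each. Then titrate antibody separately around 2.5 nM, because too much lowers the signal.
5. Incubate the partners with compounds for 30 minutes, add antibody, and read after another 30 minutes.
6. Before running the library, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells, and aim above 0.5. No-peptide wells cannot demonstrate displacement.
7. Confirm hits by gel shift, then measure Tat-dependent transcription, Tat-independent transcription and viability in cells. Expect very few to survive. If one is far more potent in cells than in the binding assay, suspect another target, such as a transcriptional kinase.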